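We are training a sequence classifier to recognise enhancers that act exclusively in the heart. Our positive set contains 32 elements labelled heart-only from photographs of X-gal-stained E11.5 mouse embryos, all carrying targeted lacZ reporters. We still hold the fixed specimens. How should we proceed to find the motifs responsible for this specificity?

Verify the liver status of those 32 elements in sections before you train. An enhancer active in both organs can look convincingly heart-only from outside, probably because the liver is already coloured and lies just beneath the heart. Your model could then learn liver motifs as evidence of cardiac specificity. The frequency of this error is unknown, so you cannot simply apply a correction.

Sample every element, however tidy its photograph. Insist on xylene-free handling, as dissolved stain would appear to confirm the wrong label. Transfer embryos from 70% ethanol to 80%, 95% and three lots of 100%, then through paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Each step lasts 20 minutes.

Examine 5 µm heart and liver sections without counterstain, alongside H&E sections and nontransgenic tissue. Check that cardiac blue remains. Relabel an element heart-plus-liver if liver cells, including erythroblasts, stain on at least two sections in two independent embryos.

Then use the verified heart-only elements as positives and any dual-organ elements as a comparison group. Leave unresolved elements out of the specificity analysis.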